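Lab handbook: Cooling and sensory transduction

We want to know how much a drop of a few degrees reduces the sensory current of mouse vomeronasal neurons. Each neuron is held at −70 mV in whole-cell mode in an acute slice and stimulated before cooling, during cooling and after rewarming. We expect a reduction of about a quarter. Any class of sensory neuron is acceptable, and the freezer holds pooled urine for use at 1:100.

Dilute urine evokes only a few picoamperes, so losing a quarter of that resembles noise.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) instead, because responders give roughly 500 pA, making the expected loss about 125 pA.
2. Screen apical neurons, where steroid-sensitive cells lie. Allow extra time, since about one in ten responds at best.
3. Check the amplitude in your first responders, because the evidence comes from few cells in genetically altered mice.
4. Calculate 1 − I(cool)/I(warm) within each neuron, since cells differ widely, and confirm recovery on rewarming.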